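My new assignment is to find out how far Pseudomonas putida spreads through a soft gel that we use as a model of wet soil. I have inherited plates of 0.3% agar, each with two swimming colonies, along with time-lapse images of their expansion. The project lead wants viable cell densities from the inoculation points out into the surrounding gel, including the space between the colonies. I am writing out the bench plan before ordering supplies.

Most people would first assign the visible front 10⁷ to 10⁸ cells/ml, as for cloudy broth, and let density decay exponentially, giving perhaps 10⁵ a few millimetres away. I cannot rely on that. A shallow, hazy gel can hide a large population, and some cells may swim ahead without reaching full density. For Bradyrhizobium diazoefficiens, realistic values are nearer 10⁷ CFU/ml at 4 mm and 10⁸ between colonies, so the shortcut can miss by 100-fold. Those guides come from one strain, and I need fresh measurements for mine. Above all, I must dilute clear samples as though they might be crowded.

First, I will mark the centre, the front, the gap and several measured distances outside, noting colony age. A separate uninoculated plate will supply the blank, because no part of a test plate is guaranteed empty.

Second, I will collect 100 µl at each position with a fresh tip, moving inward to limit carryover.

Third, I will put each sample into 900 µl of sterile diluent, vortex for 30 seconds, shake for 10 minutes and vortex once more. This is already the 10⁻¹ dilution.

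Fourth, I will plate 20 µl drops in triplicate at 10⁻² to 10⁻⁶ for clear gel, and as far as 10⁻⁸ for turbid gel. I will check them the next day, since P. putida grows much faster than Bradyrhizobium, which needs about five days.

Fifth, I will calculate CFU/ml as mean colonies divided by (0.02 ml × total dilution). Twenty colonies at 10⁻⁴ would mean 10⁷ CFU/ml.

Sixth, I will extend the pilot until counts reach the detection limit, then narrow the dilutions. One distance cannot tell me the tail's shape or reach.

Finally, I will check high outer counts by microscopy of a fluorescently tagged strain before dismissing them. Any claim of killing in the gap must wait for live/dead staining and an outgrowth test in fresh medium.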